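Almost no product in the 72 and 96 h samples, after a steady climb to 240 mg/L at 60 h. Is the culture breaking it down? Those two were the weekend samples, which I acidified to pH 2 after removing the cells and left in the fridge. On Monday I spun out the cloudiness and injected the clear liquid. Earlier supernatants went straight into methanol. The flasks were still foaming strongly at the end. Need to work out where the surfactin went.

Your surfactin was almost certainly in the cloudiness you spun out. Acidifying to pH 2 and chilling is the standard way to precipitate it, so the clear liquid should contain very little. The earlier samples went into methanol, which kept it dissolved. Continued foaming also fits with the product still being there, although proteins foam too.

If you still have the pellets, drain them and extract with methanol, using about the original sample volume. Vortex well, sonicate briefly if needed, spin and keep the liquid. Extract once more, pool the two and inject, correcting for the final volume. Do this in the original tubes, because the precipitate sticks to the walls. Even emptied tubes are worth rinsing, though that will only confirm where it went and won't give a reliable titre. A stubborn pellet can be dissolved in a little water brought to pH 8 before adding methanol.

If you have acidified sample that hasn't been spun, bring the whole tube to pH 7.5 to 8, mix until the precipitate dissolves, and treat it like the earlier supernatants. If everything has been discarded, record 72 and 96 h as missing because of sample preparation, and repeat with 60, 72 and 96 h samples.

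To confirm the explanation, split one fresh supernatant. Put half straight into methanol, and acidify and chill the other half overnight, then assay its pellet and clear liquid separately. Those two should add up to roughly the direct measurement, with nearly all of it in the pellet. This also tells you how comparable your rescued values are with the earlier points. Surfactin can decline in old cultures, but I'd only pursue that if a drop remains with identical preparation.

For future weekends, freeze measured aliquots of cell-free supernatant at minus 20 °C without acid. On Monday, add the methanol directly to those tubes, so anything that has settled or stuck is recovered.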